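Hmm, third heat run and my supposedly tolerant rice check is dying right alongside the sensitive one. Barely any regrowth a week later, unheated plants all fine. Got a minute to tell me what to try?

My best bet is that the treatment is too severe to separate them, since even tolerant rice dies beyond a fairly narrow window. Next run, keep your temperature and pull both lines at a quarter, half, three quarters and all of the current duration, with about 20 seedlings each in shared trays. Score regrowth after 7 and 14 days, and pick the duration that kills most of the sensitive line while sparing most of the check.

Use that run to check these causes too, likeliest first:

- The plants may be hotter than you think. Put loggers at leaf height and among the roots. If either overshoots, adjust the setting, move trays away from the air outlet or insulate the containers.
- They may be drying out. Early leaf rolling or light pots would point to this. Stand pots in water or top up the solution. Over days of severe heat, seedlings can lose water faster than even submerged roots supply it, so try near-saturated air alongside about 70% humidity. Watch leaf temperature, since humid air limits cooling, and expect a smaller gap between lines if the check's strength is retaining water.
- The check may not be tolerant under this test. Tolerance at flowering doesn't guarantee it in seedlings, so confirm the stage it was validated at, and try a fresh, verified seed lot.

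If both still die together, drop by 2 to 3°C, or give two hours at 38°C and two hours of recovery beforehand, since some lines differ mainly in acquired tolerance. If that fails, change the check.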